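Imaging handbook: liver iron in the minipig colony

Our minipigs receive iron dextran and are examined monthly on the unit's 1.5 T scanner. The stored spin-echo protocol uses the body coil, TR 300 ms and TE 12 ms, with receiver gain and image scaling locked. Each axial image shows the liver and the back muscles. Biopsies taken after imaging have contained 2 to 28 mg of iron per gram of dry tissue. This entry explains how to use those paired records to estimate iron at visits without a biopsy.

For this protocol, calibrate on the plain mean liver signal. The customary division by muscle is meant to cancel scanner scaling, but our locked settings leave little to cancel. It also brings in the muscle's own variability, which can worsen estimates at short TR and iron below about 34 mg/g.

1. Confirm that scanner, coil, timing, gain and scaling match across visits. Intensity has arbitrary units, so raw values are comparable only under the same conditions.

2. On a central slice, draw a region of about 10 × 10 mm in uniform liver and record its mean, S. Avoid vessels and artifacts, because their brightness does not reflect tissue iron.

3. Record a matching paraspinal muscle mean, M, on that slice, so that you can test whether a reference helps.

4. Fit ln(biopsy iron) = a + b × S, for example by Passing–Bablok regression, which resists outliers. Leave S untransformed. Expect a negative slope, since iron darkens the liver. Estimate iron as exp(a + b × S).

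5. Repeat with S/M and compare residual scatter within our working range. Adopt the ratio only if it lowers error. Rank correlation cannot decide this, because two measures can order animals identically yet differ in precision.

6. For monthly repeats, use a mixed model with animal as a random effect and residual variance that changes with signal. Visits from one pig are not independent.

7. Leave out each pig in turn, refit, and plot its percentage differences from biopsy. This shows the error to expect in a new animal. The check matters because the evidence for omitting muscle is thin, and the size of the benefit is uncertain.

8. Scan a phantom at every session, since drift would masquerade as changing iron. If gain, coil, scaling or scanner changes, the raw calibration fails and you need a reference or relaxometry.

Validate separately for surface coils, fibrotic livers or patients.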